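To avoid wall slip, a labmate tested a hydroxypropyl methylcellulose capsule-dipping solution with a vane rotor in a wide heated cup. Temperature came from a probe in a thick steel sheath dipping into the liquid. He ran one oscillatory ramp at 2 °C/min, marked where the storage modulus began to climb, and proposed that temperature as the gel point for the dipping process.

One ramp cannot support that number. The heavy probe may warm later than the solution, making the transition appear too cool. Reports of such shifts are inconsistent and the cause is unsettled, so he should compare the probe with a fine immersed thermocouple. Above all, he should ramp new samples at several rates down to 0.2 °C/min, note the direction of drift, and keep only slow runs that agree. The climb may also reflect association before gelation or clouding. A gel point requires a frequency-independent loss tangent in isothermal sweeps.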